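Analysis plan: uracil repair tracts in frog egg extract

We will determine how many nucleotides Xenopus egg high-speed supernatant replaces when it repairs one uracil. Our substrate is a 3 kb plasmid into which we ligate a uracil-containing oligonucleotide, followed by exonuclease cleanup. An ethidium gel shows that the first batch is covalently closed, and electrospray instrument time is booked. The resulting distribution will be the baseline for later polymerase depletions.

The primary comparison will be between relaxed and negatively supercoiled substrate. Ligation leaves circles relaxed, which in this extract largely hides patches longer than 2 nt. With supercoiling, longer patches can become the majority, despite the extract's own topoisomerases.

1. We will design several downstream sequences, because lower GC content can lengthen patches even on relaxed DNA.
2. The lesion strand will carry ¹³C/¹⁵N nucleotides, whose loss is unaffected by dilution from endogenous dNTPs. Separate substrates will label the 5′ and 3′ flanks. Egg extract usually removes an upstream nucleotide or two, so downstream labels alone overcount single-nucleotide repair.
3. Each cleaned ligation will be divided. Half will receive DNA gyrase and ATP for about three hours at 37°C, and half will be mock-treated. Both will be phenol-extracted and precipitated.
4. Supercoiling must be confirmed on an intercalator-free or chloroquine gel before we proceed. Our ethidium gel establishes only closure.
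5. Both forms will be assayed together, starting near 150 nM plasmid and 1.5 µg/µl extract protein, then at a second extract concentration. The lesion will remain uncut, since pre-incision favors 1-nt patches. A time course of about an hour will check completion.
6. We will excise the labeled fragment for negative-ion electrospray and calculate mass = charge × (m/z + 1.008). Replacing a fully labeled purine subtracts about 15 Da, and replacing U with T adds 14 Da. Each product's fraction is its peak height divided by the total for all repair products. Complete label loss gives a minimum length.
7. Every distribution will be reported with its topology, sequence and extract concentration. If supercoiling fails, conclusions will cover relaxed DNA only.

Evidence for the topology effect is limited, so our paired reactions will also check it. We will not claim a mechanism or assume that either form better represents chromatin.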